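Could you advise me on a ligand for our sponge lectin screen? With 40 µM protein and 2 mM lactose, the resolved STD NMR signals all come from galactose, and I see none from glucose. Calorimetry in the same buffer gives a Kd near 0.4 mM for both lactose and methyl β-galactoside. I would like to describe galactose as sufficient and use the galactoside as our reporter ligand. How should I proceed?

Go ahead with the galactoside. A spectrum showing only the terminal sugar can mislead when a silent neighbour supplies binding energy, and that possibility normally calls for testing the methyl glycoside alongside a linkage isomer. Your matching Kd values already show that removing glucose costs no measurable affinity, so you need no isomer to make this choice. Report that galactose, as its β-glycoside, suffices, and cite the calorimetry beside the spectrum. Then record a reporter-only baseline with the lectin and look for compounds that reduce those signals.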